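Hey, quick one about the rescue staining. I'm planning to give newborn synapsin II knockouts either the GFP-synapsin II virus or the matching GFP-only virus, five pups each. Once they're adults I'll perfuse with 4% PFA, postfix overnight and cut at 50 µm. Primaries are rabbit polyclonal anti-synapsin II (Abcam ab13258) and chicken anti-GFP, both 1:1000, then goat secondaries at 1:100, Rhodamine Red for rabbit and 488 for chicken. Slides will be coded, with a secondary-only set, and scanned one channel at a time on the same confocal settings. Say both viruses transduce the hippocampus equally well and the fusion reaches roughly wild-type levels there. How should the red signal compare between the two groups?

I'm thinking about what this kind of staining relies on. Indirect immunofluorescence is well suited to fixed brain sections, provided the epitope survives, the antibodies reach it and the secondaries ignore the tissue. Synapsins are abundant presynaptic proteins that generally stain well after PFA, and a GFP tag is unlikely to hide the epitopes. Your goat anti-rabbit and anti-chicken secondaries should largely ignore mouse IgG. With ordinary permeabilization and matched imaging depths, any limited penetration at 50 µm affects both groups alike.

My main question is whether the polyclonal also recognizes synapsins I and III, which the knockouts retain and which share conserved domains with synapsin II. The secondary-only slides wouldn't reveal that. However, the GFP-only knockouts would, because they carry the same relatives. Cross-reactivity would add a similar baseline to both groups, and it would have to overwhelm a wild-type amount of the intended target to hide the rescue. That seems unlikely for an antibody raised against synapsin II.

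Could green leak into red? Sequential scanning with these dyes makes that small, and the GFP-only group would expose it too.

I expect clearly stronger red signal in the GFP-synapsin II hippocampi, appearing as presynaptic puncta that overlap GFP, particularly in terminal-rich regions such as the mossy fibre pathway where those neurons are transduced. The GFP-only animals should show green-filled cells and processes with only low background red. The excess over that background can reasonably be read as restored synapsin II, and your plan works as it stands.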